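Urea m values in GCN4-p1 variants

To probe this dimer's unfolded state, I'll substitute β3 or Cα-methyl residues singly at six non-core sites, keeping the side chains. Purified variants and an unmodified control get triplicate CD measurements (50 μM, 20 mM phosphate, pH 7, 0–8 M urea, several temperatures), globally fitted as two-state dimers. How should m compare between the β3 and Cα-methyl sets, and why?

I start from what CD sees, which is average helicity. The m value comes from how steeply the fitted folding free energy changes with urea, and it roughly tracks the surface newly exposed on unfolding. With similar folded dimers, a more exposed unfolded chain means a larger m.

A β3 residue adds a backbone methylene and a rotatable bond, which should disrupt residual helix in the monomer. A Cα-methyl residue restricts the backbone towards helical angles, favouring local structure that stays partly shielded after dissociation. These effects push m in opposite directions.

Could changes in the folded state produce the same pattern? To shift m by, say, 10%, they would need to alter roughly a tenth of the urea-sensitive burial, equivalent to a few residues per chain. Both residue types can fit into helices, and these substitutions keep their side chains and avoid the core. I can imagine fraying at one site, but hardly distortion on that scale across six. Fraying caused by β3 would also lower m, opposing the predicted trend, and would weaken the folded CD signal.

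I also wonder about baselines, since residual helix contributes ellipticity and a weak variant may be partly unfolded even without urea. Either can trade off against m in a fit. The range of temperatures helps anchor those baselines, so I'd distrust only a variant that never approaches a plateau. If the unfolded ensembles were unaffected, I'd expect shifted midpoints with m values clustered around the control, regardless of residue class.

I therefore expect m to be larger in magnitude for the β3 set than for the Cα-methyl set, with the control probably between them. The differences should be modest and site-dependent, and are best read as a more exposed unfolded state with β3 and a more locally structured one with Cα-methylation.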